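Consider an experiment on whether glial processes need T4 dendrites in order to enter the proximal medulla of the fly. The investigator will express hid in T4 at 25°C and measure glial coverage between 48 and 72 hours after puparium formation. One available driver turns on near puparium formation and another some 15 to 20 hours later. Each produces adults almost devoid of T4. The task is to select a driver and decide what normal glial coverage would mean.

An ablation must be verified at the stage when its effect is being tested. T4 dendritic signal outlasts the onset of hid by days, so adult brains exaggerate pupal removal. At 72 hours, about half remains with the later driver and about a seventh with the earlier one. These values are approximate and thinly supported, and the reason for the persistence is unknown.

To obtain local values, coexpress membrane GFP and image ablated and control brains at matching stages across the glial window and in adults. Calculate mean GFP divided by mean neuropil counterstain at the same region and depth, and express the ablated value as a fraction of control. Verify apparent loss with an independent reporter, because cells not yet reached by the driver are unlabeled.

Normal glial coverage indicates independence only over the interval when T4 was largely absent. It is uninformative if much remained throughout. The earlier driver is therefore the choice here, provided that the measurement confirms greater removal and that neuropil layers and input targeting are preserved.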